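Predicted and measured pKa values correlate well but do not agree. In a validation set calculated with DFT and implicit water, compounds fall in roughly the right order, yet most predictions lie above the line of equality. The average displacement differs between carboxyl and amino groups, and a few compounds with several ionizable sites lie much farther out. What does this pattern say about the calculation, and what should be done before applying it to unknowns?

The calculation captures the chemical trends but has a systematic error that depends on the functional group, so it needs calibrating before use. The likeliest source is implicit water, which misses specific hydrogen bonds to ions and is sensitive to how the cavity is built. Understabilized carboxylates give pKas that are too high, while amines involve cations and carry a different error. Just 1.36 kcal/mol shifts a pKa by one unit. The distant compounds probably have an additional problem with their structures or higher charges.

I would proceed in this order:

1. Check the bookkeeping. At 298 K, the aqueous proton free energy is about −270.3 kcal/mol, including the 1.89 kcal/mol standard state correction. A mistake here shifts everything equally, so it cannot explain the difference between groups.
2. Inspect the outliers. Look for protons that moved during optimization and folded conformers with exaggerated internal hydrogen bonds. Search conformers and tautomers at every charge, optimizing in solvent with diffuse functions.
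3. Compare equivalent quantities. Titration gives macroscopic constants, whereas removing one chosen proton gives a microscopic one. Combine the states of each charge by Boltzmann weighting, and correct measurements to a common ionic strength.
4. Plot residuals against charge. Errors that grow with charge point to solvation, while isolated misses suggest a wrong structure or misassigned experimental value.
5. Fit measured against calculated values separately for carboxyl and amino groups, ideally with ten or more values each. Fit both slope and intercept, because continuum models often exaggerate substituent effects. With fewer data, calculate relative to a close, measured analogue.
6. Validate by leaving out whole compounds. An RMS error of 0.5 to 1 unit is a reasonable target and gives you an uncertainty to quote.

If these are amino acids run with IEF-PCM and you need unfitted values, try Gaussian 09 D-PCM single points with UAKS radii, a moderate basis and computed water and hydronium as the reference. Set G03Defaults and ICOMP=4, since the benefit depends on compensating for electron density that escapes the cavity. This may reduce the upward shift, so recheck the signed errors by group, but expect no advantage once you fit.

If highly charged species still miss, calibrate them separately or add a few explicit waters consistently to both acid and base. Then freeze the protocol and apply it to unknowns whose groups and charges your validation covers.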